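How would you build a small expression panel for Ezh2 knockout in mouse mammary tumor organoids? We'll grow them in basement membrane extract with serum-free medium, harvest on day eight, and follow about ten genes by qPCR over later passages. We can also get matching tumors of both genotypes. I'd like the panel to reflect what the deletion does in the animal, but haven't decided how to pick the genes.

Best answer. A small panel commits you in advance to a view of which genes will move. The trouble is that a repressor has no fixed list of responders. Removing it can free different genes in different surroundings, probably because silencing persists at some sites and fades at others.

If you fill your ten slots with famous Polycomb targets, you could get ten flat lines, and decide that the organoids are indifferent to the deletion.

Mouse lung adenocarcinoma gives grounds for that suspicion. There, Hox genes are derepressed in Ezh2-null monolayers but stay silent in tumoroids and tumors. The tumoroids hold on to H3K27me3 at Hox, Sox and Nkx promoters, and the response comes from lineage genes that lose it, such as Foxp2. Mammary cells may differ, so choose from your own material.

Verify the knockout with EZH2 and total H3K27me3 blots. Sequence day-eight organoids and freshly sorted tumor cells, comparing genotypes within each, and look at unfiltered Hox counts to see whether they're expressed at all. Keep genes that rise in both systems (log fold change above 0.5, FDR below 0.05). Then map H3K27me3 in the organoids, and fill the panel from those whose peaks are lost or at least halved.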